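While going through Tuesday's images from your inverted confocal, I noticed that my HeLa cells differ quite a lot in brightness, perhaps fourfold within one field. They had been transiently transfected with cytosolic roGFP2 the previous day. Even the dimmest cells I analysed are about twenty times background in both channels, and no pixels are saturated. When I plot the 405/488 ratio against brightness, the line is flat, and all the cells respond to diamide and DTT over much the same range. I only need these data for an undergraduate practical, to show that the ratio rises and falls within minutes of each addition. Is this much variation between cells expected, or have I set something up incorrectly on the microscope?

Yes, that variation is expected, and nothing suggests a microscope problem. Transiently transfected cells take up different amounts of plasmid, so a fourfold spread is quite modest. Taking the ratio cancels out expression level, and your flat plot and consistent diamide and DTT responses show that this is working.

Your data are fine to use. For the practical, subtract background from each channel, plot the 405/488 ratio against time for five to ten cells, and mark each addition. Keep Tuesday's settings and concentrations if the students will repeat it. It is worth showing them a bright cell and a dim cell side by side with their matching ratio traces, because that neatly demonstrates why we use ratiometric sensors.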